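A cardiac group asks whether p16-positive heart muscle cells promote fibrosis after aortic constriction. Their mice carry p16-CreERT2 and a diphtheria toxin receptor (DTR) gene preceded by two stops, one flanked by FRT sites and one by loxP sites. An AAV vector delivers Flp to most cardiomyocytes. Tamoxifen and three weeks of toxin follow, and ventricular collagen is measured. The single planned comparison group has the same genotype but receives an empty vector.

**1. What does the empty-vector group miss?**

Flp leaves most cardiomyocytes behind just the lox stop. If that stop leaks, repeated toxin could scar the heart independently of Cre. Unwanted killing is roughly population size × fraction recombined × probability of lethal leak, so an abundant lineage magnifies a rare event. Empty-vector mice escape this damage, and the comparison could understate any benefit.

**2. Which single group would serve better?**

Use Cre-negative DTR littermates given the Flp vector and identical surgery, tamoxifen and toxin. Report that the p16 knock-in and Cre effects remain unmatched. With more animals, add the empty-vector group and a group with both recombinases but no DTR.

**3. How can the team tell whether the risk is real?**

The concern rests on sparse evidence from liver, so they should test it. They can run Flp-treated, Cre-negative DTR mice through the schedule without constriction, with and without toxin, and measure troponin, cell death and collagen. A dark reporter settles nothing, because very little receptor can sensitize a cell.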